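Dear colleague,

Staining for HIM-3 is supposed to tell a worm geneticist which germ cells have begun meiosis. Yet in animals missing two particular RNA regulators, meiosis begins and the stain stays blank. Nobody knows why, and anyone trusting it would record a complete block.

Calcein is supposed to reveal drug export, with brighter cells pumping less. But gut organoids from colonized animals can shine despite higher pump expression in the tissue, perhaps because they activate more dye. In both cases, the groups differ in a way that can uncouple the indicator from its meaning.

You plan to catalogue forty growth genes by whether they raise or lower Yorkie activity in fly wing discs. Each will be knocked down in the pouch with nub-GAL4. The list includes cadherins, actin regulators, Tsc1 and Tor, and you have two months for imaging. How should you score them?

You will be applying one assay across very different cellular states, and any state that changes how the signal arises will be misfiled. Your counterparts of the mutant worm and the colonized gut are the Tsc1 and Tor knockdowns. With convenient markers standing in for Yorkie, as HIM-3 does for meiosis, you could list the first as lowering its activity and the second as raising it.

The particulars have to be learned, and their mechanism is unsettled. Raising TOR, as Tsc1 loss does, depresses both DIAP1 protein and bantam activity without detectable Yorkie inhibition. Lowering TOR makes Yorkie more nuclear and less phosphorylated while its binding and output shrink. So score transcription with fj-lacZ and a minimal diap1 enhancer, and include Yorkie knockdown. Add ex-lacZ if you like, but alone it can miss TOR inhibition at 25°C. For conflicting hits, measure enhancer occupancy, setting aside 150–200 discs per genotype.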